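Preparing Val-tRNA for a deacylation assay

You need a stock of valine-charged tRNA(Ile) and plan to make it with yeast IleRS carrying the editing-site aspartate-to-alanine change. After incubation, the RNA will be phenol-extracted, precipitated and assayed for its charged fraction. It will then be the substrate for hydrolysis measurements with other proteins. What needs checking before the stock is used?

Measure the charged fraction of the purified RNA, as planned, because that sets the substrate concentration in every later assay. Multiply it by the total tRNA concentration to obtain the concentration of Val-tRNA.

The mutant's speed matters when its rates are used to judge specificity. The yeast variant charges isoleucine three- to fourfold more slowly than wild type at steady state, and a eukaryote-like bacterial variant is slower at transfer as well. A kinetic comparison with valine would therefore need the mutant's own isoleucine transfer rate.

Here the enzyme is removed and the product is quantified afterwards. Val-tRNA is the same substrate however long it took to form, so you can treat the mutant simply as a synthetase without post-transfer editing. No rapid-quench controls are needed.

Charge under your usual conditions, extract with acidic phenol, remove free valine and ATP, and store the RNA frozen in mildly acidic buffer. If the charged fraction meets the needs of your assay, aliquot the stock and start the deacylation measurements.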